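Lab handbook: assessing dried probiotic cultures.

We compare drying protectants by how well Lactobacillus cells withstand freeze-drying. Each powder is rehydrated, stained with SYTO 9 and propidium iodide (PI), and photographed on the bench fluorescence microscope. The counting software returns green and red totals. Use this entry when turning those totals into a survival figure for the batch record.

Green signal comes from SYTO 9 on nucleic acids and at the cell perimeter, where PI cannot displace it. Damaged, apparently emptied cells can therefore stay green.

1. Record the green fraction as maximum survival, because hollow rings blur into dots.
2. Resolve green cells by structured illumination, because evidence is mixed, mainly staphylococcal, and needs checking in Lactobacillus.
3. Count rings as damaged and keep them in the total, to avoid inflating the intact fraction.
4. Withdraw the maximum if red shells commonly surround green interiors, because these reverse the bias.
5. Plate samples, because intactness does not prove viability.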